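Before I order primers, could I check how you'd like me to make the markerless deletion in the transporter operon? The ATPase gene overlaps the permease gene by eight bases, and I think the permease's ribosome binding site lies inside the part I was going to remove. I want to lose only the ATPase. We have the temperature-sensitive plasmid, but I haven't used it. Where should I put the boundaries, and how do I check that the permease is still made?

Make an in-frame deletion that keeps the first 5 to 10 codons of the ATPase and about the last 20, including its native stop codon. Assuming the permease is downstream, this preserves the overlap and its ribosome binding site, which usually lies about 5 to 12 bases before the start codon. Ribosomes will still translate up to the junction, which matters because overlapping genes are often translationally coupled.

Before ordering, assemble the allele on screen. Check that you've removed a multiple of three bases, created no new stop codon, and left the permease start and at least 30 bases before it untouched.

For the temperature-sensitive plasmid, the usual route is as follows, though you should confirm the temperatures for your backbone:

- Join arms of about 800 to 1,000 bp each by Gibson assembly, sequence the insert, and transform at 28 to 30 °C.
- Shift to the restrictive temperature, usually 37 to 42 °C, with antibiotic, and confirm integration by PCR.
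- Passage two independent integrants several times at the permissive temperature without antibiotic, then plate at the higher temperature.
- Patch 100 or so colonies for antibiotic sensitivity. Screen sensitive ones with primers outside both arms, and sequence the product.

Many excisions restore wild type, so screen at least 20 and keep one revertant as a matched control. If all are wild type, try an integrant that crossed over through the other arm.

The best practical check on the permease is to express the ATPase alone from another locus or a plasmid. If that restores transport or the associated phenotype, the permease is being made. RT-qPCR can reveal lost transcript, but it can't show translation. If you have no phenotype or rescue fails, tag the permease in both parent and mutant and compare membrane fractions by western blot, without boiling the samples. The permease may be unstable without its partner, in which case a Walker B point mutation is a better way to remove only the ATPase activity.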